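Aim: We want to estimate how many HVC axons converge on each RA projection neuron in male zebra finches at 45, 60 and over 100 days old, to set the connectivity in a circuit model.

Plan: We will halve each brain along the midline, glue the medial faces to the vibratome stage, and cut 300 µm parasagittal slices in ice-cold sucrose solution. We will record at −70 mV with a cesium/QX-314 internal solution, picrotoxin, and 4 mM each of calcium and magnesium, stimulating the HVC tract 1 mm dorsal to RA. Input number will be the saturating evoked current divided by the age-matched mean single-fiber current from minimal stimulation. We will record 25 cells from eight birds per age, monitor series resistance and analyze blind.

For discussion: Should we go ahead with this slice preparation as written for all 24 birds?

Our saturating current will come only from HVC axons that run unbroken from the electrode to the recorded cell. Each neuron also carries synapses from axons that leave the slice somewhere along that millimetre, and those will be silent however hard we stimulate. An axon starting at the middle of a 300 µm slice needs to stray only about nine degrees to exit over that distance. Gluing down the medial face sets our plane by the midline, with no guarantee that the tract follows it.

The single-fiber current should look normal, because it too comes from intact axons. We could therefore get a clean plateau and a reproducible ratio that substantially undercounts the inputs. The loss need not cancel across ages either, since changes in tract geometry and branching could alter the fraction we retain and imitate pruning. Our model needs absolute numbers, so even a constant loss would matter.

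The recording conditions worry us less. Cesium, QX-314 and series resistance monitoring limit clamp errors, picrotoxin removes fast inhibition, and high divalents suppress recurrent recruitment. Any LMAN fibers we activate should contribute little, because their largely NMDA-mediated currents are mostly blocked at −70 mV in 4 mM magnesium. Age-matched single-fiber currents account for changing synaptic strength. None of this, nor blinding or more cells, restores a cut axon.

We can be fairly sure that some inputs will be lost, but we cannot tell from the plan whether that means a modest fraction or most of them.

We should therefore hold off on committing all 24 birds and run a small pilot at the youngest and oldest ages. In it, we will label HVC with an anterograde tracer and choose the blocking angle that best keeps the tract continuous into RA. We will then compare saturating currents in the same cells from our planned site and from just outside RA's dorsal border, where a much larger response would suggest that we are still losing fibers. Once the two roughly agree, we can proceed with that plane, entering the counts in the model as lower bounds.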